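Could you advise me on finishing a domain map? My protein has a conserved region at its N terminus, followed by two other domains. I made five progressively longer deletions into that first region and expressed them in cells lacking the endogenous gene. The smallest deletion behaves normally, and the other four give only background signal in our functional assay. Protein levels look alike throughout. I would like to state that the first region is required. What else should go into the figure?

Add a construct with the first region entirely removed. It may work even though smaller deletions do not. Cutting within a fold leaves a stump that can disable the rest of the protein without lowering its abundance, so your four failures could be one artifact repeated.

Use conservation and structure prediction to place the boundary, then choose several endpoints around it. Make the reciprocal truncation too, keeping only the first region. Assay everything, even constructs that localize oddly, beside wild-type and empty-vector controls. Subtract background, express activity as a percentage of wild type, and plot it against residues removed. You are looking for a curve that falls and then rises, perhaps only modestly. Verify any rise with independent clones.

If activity returns, the region is dispensable in this assay, and you should report how much activity is lost. If every complete deletion fails despite normal levels and retained partner binding, your claim is much stronger. I cannot predict which you will see. For now, write that these truncations abolish function and that the requirement is unresolved.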